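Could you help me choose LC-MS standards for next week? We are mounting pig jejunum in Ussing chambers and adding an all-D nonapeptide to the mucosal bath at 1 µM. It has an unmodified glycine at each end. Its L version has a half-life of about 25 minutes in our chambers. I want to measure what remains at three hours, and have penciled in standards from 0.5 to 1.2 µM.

Go much lower. Glycine has no D form, so brush-border peptidases can trim those ends despite the D-residues beside them. Provisionally double your L half-life to 50 minutes. The fraction left is 2^(−t/half-life), so 2^(−180/50) gives about 8%, or 80 nM. Run standards from about 5 nM to 1.2 µM. Monitor fragments shortened at either end and at both, since the main one may differ from the L version's. Results are mixed between labs, so check the doubling with several pilot samples over the first 100 minutes.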